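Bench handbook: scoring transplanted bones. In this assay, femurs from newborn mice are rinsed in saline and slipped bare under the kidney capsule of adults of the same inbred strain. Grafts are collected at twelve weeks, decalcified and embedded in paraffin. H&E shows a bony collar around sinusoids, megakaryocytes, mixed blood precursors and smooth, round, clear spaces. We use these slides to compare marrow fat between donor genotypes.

1. Check the surgical record for a carrier. When cells are implanted in Matrigel, leftover pockets can resemble fat for eight weeks, and the spaces need perilipin and lipid staining before they are named. These femurs went in bare, so there is no gel to mistake for fat, and ordinary H&E scoring applies.
2. Code the slides and choose evenly spaced levels, because fat is unevenly distributed along a bone.
3. Outline the marrow, leaving out bone. Crowded cells alone could be inflammation, but the sinusoids, megakaryocytes and mixed precursors in these grafts are the features of marrow.
4. Mark smooth, thin-rimmed, round or oval spaces as adipocytes. They look empty because paraffin processing removes their lipid. Skip tears and vessel lumens, which would inflate the total.
5. Divide summed adipocyte area by summed marrow area, including the fat, so that grafts of different sizes are comparable.
6. Compare genotypes using one value per donor, since sections from the same animal are not independent. Report the result as marrow adiposity.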